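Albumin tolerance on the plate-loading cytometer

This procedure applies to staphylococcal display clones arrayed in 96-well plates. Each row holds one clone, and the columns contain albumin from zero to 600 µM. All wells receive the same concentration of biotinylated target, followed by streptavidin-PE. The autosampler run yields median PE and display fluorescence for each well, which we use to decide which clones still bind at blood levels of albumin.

Passing every steady row could approve partly blocked clones, because albumin can inflate binders' signals while negative wells remain unchanged.

1. Reserve a complete row for an unrelated binder of the same target without albumin affinity, because each column needs its own baseline.
2. Subtract background, divide by display, and scale each row to its albumin-free well, so that rows are comparable.
3. Flag clones that fall below the reference row, since the shortfall suggests competition.
4. Confirm with a second reference, because this comparison is unvalidated and the inflation is poorly characterized.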